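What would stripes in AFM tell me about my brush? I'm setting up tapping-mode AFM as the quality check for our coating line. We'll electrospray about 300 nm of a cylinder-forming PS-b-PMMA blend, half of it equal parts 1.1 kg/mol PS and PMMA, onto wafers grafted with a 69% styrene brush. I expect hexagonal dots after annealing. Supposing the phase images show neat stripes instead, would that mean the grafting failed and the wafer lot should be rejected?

Rejecting the lot on that image could mean throwing out perfectly good brushes. Stripes are consistent with horizontal cylinders, and that is how well-ordered cylinders lie in this kind of thick, sprayed, heavily blended film on 69% styrene. Your expectation of dots comes from a rule for neat copolymer, which can fail here whichever microscope you use.

AFM also sees only the surface. Stripes alone don't distinguish flat cylinders from standing lamellae, and dots don't prove that cylinders continue to the wafer. Before using it as a pass-or-fail check, take a blend film through your normal process, obtain GISAXS, and look at a cleaved edge by SEM. That tells you what lies beneath your AFM pattern.

If the cylinders are horizontal, the homopolymer is a possible reason, but not a proven one. You can check it like this:

1. Split a grafted wafer so that both samples have the same brush.
2. Electrospray neat copolymer on one piece and your 50% blend on the other, to equal thickness.
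3. Anneal them together until the neat film is ordered. You will probably have to go hotter and longer than usual.
4. Image the top and a cleaved edge of each.

If only the neat film stands vertically while the blend lies flat, blending changes the preference. If both lie flat, your surfaces or process favor it even without homopolymer, which still doesn't single out bad grafting. If both stand, the usual rule holds under that anneal. If the neat film is random below its surface, you can't yet say. Keep the interpretation tied to the temperature you used, since that can change orientation too.

Keep the wafers. If you need vertical cylinders, try candidate brushes with the production blend, choose one that gives them through the full thickness, and use that film as your AFM reference.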